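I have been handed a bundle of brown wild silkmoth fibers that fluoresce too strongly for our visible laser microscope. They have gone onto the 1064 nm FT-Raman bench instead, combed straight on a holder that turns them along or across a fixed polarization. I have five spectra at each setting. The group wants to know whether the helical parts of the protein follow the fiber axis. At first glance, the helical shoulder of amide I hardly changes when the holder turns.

What could keep that shoulder constant? Disorder could, but so could two kinds of aligned helix. With P = (I∥ − I⊥)/(I∥ + I⊥), ideal axial α-helices give about +0.71 in amide I, and 3₁-helices give about −0.73. Both scatter near 1658 cm⁻¹, so comparable contributions cancel, whichever spectrometer I use. I need amide III too, where the values are about −0.53 and +0.89 and cancellation takes a different mixture.

First I will make sure that turning the holder keeps the same material in the beam. I must preserve relative intensities, so I won't normalize the spectra separately.

Then I will fit each pair jointly over 1150–1750 cm⁻¹, using Gaussian–Lorentzian peaks with shared positions, widths and shapes. Amide I gets 1640 (coil), 1658 (helix), 1671 (β-sheet), and 1684 and 1698 cm⁻¹ (turns). Amide III gets about six components, including 1266 and 1241 cm⁻¹. I also need the helical 1416 cm⁻¹ band and its neighbors.

I will calculate P from heights, taking uncertainties from the replicates and about 15 refits with starting positions and widths shifted by ±5 cm⁻¹ and heights by 10%. Coil should come out near zero, and the β-sheet bands should agree in magnitude, with a negative sign in amide I.

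The decision rests on the extra bands. If 1658 is flat but 1266 and 1416 are clearly polarized, I will report oriented helices, probably of both types. If amide I and III have opposite signs, those identify the dominant type, assuming axial alignment. I can write "consistent with random" only if 1658, 1266, 1241 and 1416 are all tightly near zero. Anything else is inconclusive. Aligned sheets also make 1241 positive, so it cannot stand alone, and 1266 must survive changes to neighboring widths.

Evidence for this cancellation is thin, so I would like polarized infrared near 1265 cm⁻¹ as corroboration. I won't promise helix proportions, which these spectra cannot separate from alignment. Two settings also assume axial symmetry and could miss some tilted arrangements.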